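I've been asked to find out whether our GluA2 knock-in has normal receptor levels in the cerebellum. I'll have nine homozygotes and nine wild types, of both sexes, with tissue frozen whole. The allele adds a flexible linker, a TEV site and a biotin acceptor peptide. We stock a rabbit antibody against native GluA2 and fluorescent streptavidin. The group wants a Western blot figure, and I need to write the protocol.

What am I actually comparing? One group has an altered molecule and the other has the original, and I'd be treating their signals as the same currency. If an alteration changes how well something is detected, the assay reports a change in quantity that never occurred.

Here the alteration is only about 5 kDa, but on GluA2 that is enough to smear the band and make normal levels look significantly reduced. There is no established explanation and no correction factor I can borrow. With untreated lysates alone, I might label a sound line as underexpressing.

I should therefore compare the receptors once the tag is off, and build the protocol around that. I'll lyse in mild detergent, keeping out SDS, heat and cysteine-alkylating inhibitors so that TEV can work. All eighteen lysates get a protease tube and a mock tube. My pilot will use 2 µg of TEV per 100 µg of protein, at pH 8 with 1 mM DTT, for an hour at 30°C. Our streptavidin can't see the tag unless biotin ligase has biotinylated it, so I'll order an antibody against the acceptor peptide and raise the enzyme or time until it no longer marks the receptor and the GluA2 antibody shows one band near wild type.

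Then I'll denature, run the four conditions side by side, and quantify each whole band region against loading. The figure will show both treatments, but my statement about receptor levels will rest on the cleaved samples.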